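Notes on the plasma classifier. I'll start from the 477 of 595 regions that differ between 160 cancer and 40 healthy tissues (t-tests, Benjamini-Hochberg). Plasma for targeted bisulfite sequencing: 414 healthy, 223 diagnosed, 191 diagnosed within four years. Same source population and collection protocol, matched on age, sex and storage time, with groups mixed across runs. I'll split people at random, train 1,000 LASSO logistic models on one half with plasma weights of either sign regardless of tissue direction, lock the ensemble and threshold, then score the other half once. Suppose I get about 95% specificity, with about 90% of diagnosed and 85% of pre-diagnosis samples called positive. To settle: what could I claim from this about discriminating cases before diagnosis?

Handling could imitate a cancer signal in several ways. Tubes and delays before spinning can release leukocyte DNA, storage and extraction can alter fragment recovery, and bisulfite degrades DNA while incomplete conversion reads as methylation. To produce 85% positives against 5%, however, these effects would have to track future diagnosis very closely. A shared protocol, matched storage time and mixed runs leave little route for that, especially when diagnosis was unknown at the draw.

Allowing weights opposite to the tissue direction might seem to invite confounding. However, plasma DNA comes mostly from blood cells, so a region's direction against that background need not match tumour versus healthy tissue. Such weights could also capture host responses or correct for background. They limit claims that the signal is tumour-derived, but do not themselves inflate accuracy in people held out from a locked model.

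The result would therefore support the claim that plasma methylation distinguishes people diagnosed within the following four years from matched healthy controls in this population, with about 85% sensitivity at 95% specificity. With roughly 95 pre-diagnosis cases and 207 controls in the test half, approximate 95% intervals are 77 to 91% and 91 to 98%. Sensitivity should also be reported by time to diagnosis, since within four years does not mean four years ahead. This would be valid internal evidence of discrimination before diagnosis, plausibly of cancers already present. Screening value would need prospective testing, since at 1% prevalence only about 15% of positives would be true cases.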